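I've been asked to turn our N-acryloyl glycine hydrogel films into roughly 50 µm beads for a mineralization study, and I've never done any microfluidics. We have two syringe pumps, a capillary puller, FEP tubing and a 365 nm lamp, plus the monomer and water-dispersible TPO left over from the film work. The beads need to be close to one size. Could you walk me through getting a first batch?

I'd build a co-flow device, in which a pulled capillary drips monomer into oil inside your FEP tubing. Use very little of your TPO powder, because it is mostly surfactant and even 0.1 wt% can turn steady dripping into a spray. You'll also need light mineral oil, Span 80, a tee and a microscope.

1. Pull a capillary and trim it to a 15 to 25 µm opening. Treat it with a glass water repellent so that monomer doesn't creep over it.
2. Seal it through the tee with epoxy, with its taper centered in about 20 cm of 250 µm bore FEP. Leave room for oil from the side arm to pass.
3. Make 25 wt% monomer near pH 3, without calcium. A crosslinker is optional, but bisacrylamide at 2 to 3 mol% of monomer helps beads withstand long incubations. Filter it, then add 0.001 wt% TPO powder: disperse 10 mg in 10 g of water and use 10 mg of this stock per gram of mixture. Wrap it in foil.
4. Dissolve 2% Span 80 in the oil. Purge both liquids with nitrogen, since oxygen inhibits drops much more than films.
5. Start the oil at 30 µL/min, then the monomer at 0.5 µL/min from a syringe of 1 mL or less. Allow ten minutes to settle.
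6. Watch the tip and adjust. Faster oil or a finer tip gives smaller drops. If you see a long thread, lower both flows. If drops merge, try 4% Span 80.
7. Cure for about 20 minutes by running the outlet through 1.2 m of 0.8 mm bore FEP coiled under the lamp, keeping the tip shaded. Alternatively, collect in a shallow dish of the same oil and cure under nitrogen. Check that a few beads survive in water, and expose longer if they don't. A weak lamp may need more powder, so recheck the dripping if you raise it, or use surfactant-free LAP initiator at the lowest loading that gels.
8. Wash with hexane, ethanol and then water, spinning gently between washes.

Measure about 100 beads, aiming for a standard deviation below 5 to 10% of the mean. Do this in your mineralization buffer, since these acidic gels change size with pH and calcium, then adjust the drop size to compensate.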